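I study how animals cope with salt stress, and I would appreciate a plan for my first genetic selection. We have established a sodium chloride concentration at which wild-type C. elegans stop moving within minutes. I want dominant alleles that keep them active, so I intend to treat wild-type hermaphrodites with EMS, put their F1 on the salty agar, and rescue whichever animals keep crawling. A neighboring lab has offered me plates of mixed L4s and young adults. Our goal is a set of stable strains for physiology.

Let those worms mature and use them as a source of eggs, then mutagenize the resulting larvae at L2. Bases damaged by EMS may go through several rounds of copying before a mutation is established. In older parents, too few rounds remain before fertilization, so a tolerant F1 can be a mosaic that founds an ordinary, sensitive strain. With adult parents, that may describe most of your hits. The loss with L4s seems moderate and is less well established.

Bleach the gravid worms, leave the eggs overnight in buffer, and feed the hatchlings for about 16–24 hours at 20°C. Add EMS when they are about one-third of adult length. Although they have few germ cells, the delay in fixation means that one mutation seldom fills much of a brood.

Distribute them over many plates and test offspring throughout the laying period. Rescue several crawlers from each positive plate, regarding them as one independent isolate. Then put each one's progeny on salt, expecting about three-quarters to be tolerant if the parent was heterozygous. If few fertile candidates pass on tolerance, move the treatment earlier.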